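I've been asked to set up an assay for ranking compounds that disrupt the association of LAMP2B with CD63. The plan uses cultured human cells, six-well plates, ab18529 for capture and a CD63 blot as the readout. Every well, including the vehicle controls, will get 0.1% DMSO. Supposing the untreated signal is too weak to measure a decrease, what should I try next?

Solvent effects are the obvious concern, but matched DMSO takes care of those.

What bothers me more is that only the antibody's label tells me which of several similar proteins is on the beads. If a reagent catches two family members, a weak signal may come entirely from the unintended one. Optimising then produces a better assay for the wrong interaction.

Ab18529 precipitates a good deal of LAMP2A, probably by recognising its related tail, and CD63 comes down clearly with LAMP2A. I could end up ranking compounds against LAMP2A and calling them LAMP2B inhibitors.

So my next experiment is about identity, and bigger dishes can wait. I'll split one lysate equally among ab18529, anti-LAMP2A ab18528, pan-LAMP2 and IgG, then probe every eluate for each isoform and CD63. A pan-LAMP2 blot won't do, since the isoforms migrate together. If capture is mixed, I'll repeat in an exon 9A knockout whose input still contains LAMP2B and CD63. A real LAMP2B association should persist there and disappear without LAMP2B. If it does both, I'll build the screen in the LAMP2A knockout.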